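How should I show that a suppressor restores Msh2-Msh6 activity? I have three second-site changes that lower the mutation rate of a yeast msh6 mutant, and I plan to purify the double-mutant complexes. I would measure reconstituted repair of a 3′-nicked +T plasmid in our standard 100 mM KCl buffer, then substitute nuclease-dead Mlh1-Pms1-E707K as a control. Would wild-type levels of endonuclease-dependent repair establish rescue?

Run the double mutants, the parent mutant and wild type together at 140 mM total KCl as well as at 100 mM. Count the salt arriving with protein stocks and dilutions, match it between tubes, and omit Mlh1-Pms1 for background. Measure nicking directly at both concentrations too, with a denaturing gel and Southern blot.

Your plan could pass a protein that is still defective. Msh2-Msh6-S1036P gives full repair at 100 mM, and its repair bands weaken with E707K, so it meets both your criteria. Yet at 140 mM it barely activates Mlh1-Pms1 and its repair declines, while wild type repairs as before. A nicking assay at 100 mM misses this as well. Such masking is known for just that mutant, so your proteins may or may not show it.

Should wild type also decline, try a concentration in between. If only a double mutant declines, report that it has a salt-sensitive defect. Claim rescue when the parent shows a defect and the double mutant matches wild type in all four comparisons, and restrict the claim to those conditions.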